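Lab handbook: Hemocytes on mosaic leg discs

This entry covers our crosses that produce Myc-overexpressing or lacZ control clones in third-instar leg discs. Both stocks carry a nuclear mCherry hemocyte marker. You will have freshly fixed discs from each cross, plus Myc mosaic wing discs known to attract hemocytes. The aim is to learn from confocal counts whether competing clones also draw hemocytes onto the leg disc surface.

Titrate your washes before comparing genotypes.

1. Sample every group after zero to five 10-minute washes, rotating gently. Unwashed discs carry unpredictable numbers of loose hemocytes, while vigorous washing removes recruits too.
2. Select the number, probably three or four, that leaves lacZ discs reliably sparse and wing positives populated. Heavier loss from controls is the effect you want.
3. Confirm that this window exists, because other groups report mixed outcomes.
4. Process independent samples identically. Report wash-resistant counts with wash number, length and agitation, because handling defines the population counted.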